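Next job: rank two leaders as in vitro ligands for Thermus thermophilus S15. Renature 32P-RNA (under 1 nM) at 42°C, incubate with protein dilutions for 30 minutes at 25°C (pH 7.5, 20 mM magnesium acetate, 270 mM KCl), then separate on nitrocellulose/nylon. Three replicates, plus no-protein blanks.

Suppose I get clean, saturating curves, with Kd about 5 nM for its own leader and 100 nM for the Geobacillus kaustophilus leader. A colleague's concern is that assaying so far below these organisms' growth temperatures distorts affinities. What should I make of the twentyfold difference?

Your filters report labelled RNA retained on nitrocellulose, with free RNA caught on the nylon. RNA that sticks by itself would appear in the no-protein blanks. If neither leader were recognized, you would expect little retention or a similar weak rise for both at high protein. Nonspecific binding by basic S15 is unlikely to give saturating nanomolar curves twentyfold apart in 270 mM KCl. The RNA is also sufficiently below 5 nM that depletion is minor, and any inactive protein scales both values equally.

Your colleague is right that temperature affects affinity, and the two complexes need not respond equally. But that limits extrapolation to growing cells, whereas you are ranking ligands under one defined condition. The more relevant concern is that a thermophile RNA might remain misfolded after renaturation at 42°C. A stably trapped fraction would mainly lower the plateau, leaving the midpoint largely unchanged because protein is in excess. If the folds exchange freely, the cost of reaching the binding conformation is properly part of that leader's affinity. Erasing your difference would take a leader-specific error of roughly 1.8 kcal/mol, and nothing in these curves suggests one.

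I would accept the ranking. T. thermophilus S15 binds its own leader about twentyfold more tightly than the G. kaustophilus leader, with apparent Kd values of 5 and 100 nM at 25°C in this buffer. Report those conditions with the numbers. You would need warmer measurements only to claim the same ratio at growth temperature.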